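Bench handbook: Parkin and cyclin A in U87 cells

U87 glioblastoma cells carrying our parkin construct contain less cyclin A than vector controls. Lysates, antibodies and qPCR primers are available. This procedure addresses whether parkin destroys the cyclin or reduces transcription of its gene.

1. Fuse a nuclear export signal to intact parkin's N-terminus. Avoid relying on C431 mutants, which can also lose repression and make transcriptional control resemble degradation.
2. Verify nuclear depletion, match wild-type expression and check that another target still falls, because a scarce or inactive fusion also gives recovery.
3. Measure cyclin protein and mRNA with vector, wild type and fusion. Recovery of both after export favors repression, although nuclear degradation remains possible. Recovery of mRNA alone suggests dual control.
4. Confirm with promoter and half-life assays, because this approach has limited validation.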